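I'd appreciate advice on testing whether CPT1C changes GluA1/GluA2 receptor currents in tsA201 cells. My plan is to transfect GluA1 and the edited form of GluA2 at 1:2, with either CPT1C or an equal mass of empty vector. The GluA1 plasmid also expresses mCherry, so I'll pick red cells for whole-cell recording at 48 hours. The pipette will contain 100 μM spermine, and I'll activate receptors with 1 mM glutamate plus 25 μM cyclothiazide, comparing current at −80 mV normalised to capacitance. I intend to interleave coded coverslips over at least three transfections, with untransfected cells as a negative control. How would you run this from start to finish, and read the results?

Red fluorescence tells me that a cell received GluA1, so I wonder whether GluA1 homomers could supply the current. They conduct well at −80 mV and could mimic an effect on heteromers. However, cotransfected plasmids usually enter together, and excess GluA2 strongly favours heteromers. The spermine lets me check, since homomers pass almost no current at +60 mV while heteromers are nearly linear. Edited GluA2 homomers conduct too little to matter much.

Some red cells may lack CPT1C, but probably too few to do more than slightly dilute an effect.

I would run the plan using flip isoforms, recording isolated red cells at 48 hours with a caesium-based internal solution and compensated series resistance. I would ramp from −80 to +80 mV before and during agonist, subtract the baseline, and divide current at −80 mV by capacitance, changing coverslips after each application. Untransfected cells should give essentially nothing. From the same ramps I would calculate the +60/−60 mV current magnitude ratio, expecting roughly 0.8 or more.

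Changed density with similarly linear curves means that CPT1C alters heteromeric current, although it does not separate trafficking from channel properties. Increased inward rectification would suggest more homomers, and matching densities would mean no detectable effect with desensitisation suppressed.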